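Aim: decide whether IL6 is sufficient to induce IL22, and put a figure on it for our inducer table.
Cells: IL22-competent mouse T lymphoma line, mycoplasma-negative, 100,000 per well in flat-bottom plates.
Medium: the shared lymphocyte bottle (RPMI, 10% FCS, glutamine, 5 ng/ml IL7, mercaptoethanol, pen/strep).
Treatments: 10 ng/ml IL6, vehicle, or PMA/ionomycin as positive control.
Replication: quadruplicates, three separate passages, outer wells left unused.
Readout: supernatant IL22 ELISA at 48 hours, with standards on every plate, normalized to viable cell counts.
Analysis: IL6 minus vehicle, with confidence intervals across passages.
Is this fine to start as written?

IL6 at 10 ng/ml is roughly 0.5 nM, a generous signaling dose. The shared medium also contains IL7 at 5 ng/ml, roughly 0.3 nM. That is a comparable concentration and a full working dose for T cells, so every IL6 well is really receiving two cytokines.

Does subtracting vehicle remove the second one? It does only if their effects add independently. IL6 acts mainly through STAT3, while IL7 engages STAT5 and survival pathways that could enable, amplify or dampen the response. If each alone gave nothing and together they gave 500 pg/ml, the analysis would credit all 500 to IL6. The line might not respond to IL7, but nothing stated establishes that, and sufficiency is precisely the claim going into the table.

Might the cells use up the IL7 early? Assuming 200 µl per well, there are about 350,000 molecules per starting cell, against perhaps a few thousand receptors. It should persist well into the induction period. Normalizing to viable counts corrects for extra cells, but cannot correct for altered secretion per cell.

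Is anything else large enough to matter? Starting at about 500,000 cells per ml, the cultures may be dense by 48 hours, but the viable counts and positive control should reveal a serious failure. Serum is an ordinary culture background, with cytokines generally far below these added doses. Unused outer wells limit evaporation, standards cover plate differences, and calculating intervals across passages uses the right unit of replication.

What would removing IL7 cost? Established T lymphoma lines usually grow without it, and it is probably in the shared bottle for primary lymphocytes. A separate bottle and a few days of culture are small beside three passages spent measuring an ambiguous number.

Change the medium before starting. Make the same recipe without IL7, wash the cells into it for a passage, and use it for all three treatments. If the line unexpectedly fails to stay healthy, restore IL7 and enter the result as IL6 induction in the presence of IL7, without claiming sufficiency.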